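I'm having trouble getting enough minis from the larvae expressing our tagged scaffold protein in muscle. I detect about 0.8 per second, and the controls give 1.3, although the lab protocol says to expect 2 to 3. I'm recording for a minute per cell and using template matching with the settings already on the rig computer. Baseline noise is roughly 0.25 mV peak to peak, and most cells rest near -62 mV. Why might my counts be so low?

Most likely the detection settings are missing events. Your controls are low too, and an inherited template may have been built for different kinetics, or even for voltage clamp currents.

To find out, take three recordings per genotype, hide their identities, and mark 30 seconds of each by hand. Compare your marks with the software's, then work through these possibilities:

- If you find clear events that it missed, rebuild the template from 30 to 50 clean, isolated minis of your own. Check polarity and any amplitude cutoff, and start with a detection criterion around 3 to 4 if your software uses the usual scaled template method. Tune it against your manual marks, then use the same settings for both groups.
- If many events are barely above baseline, small minis are disappearing into the noise. Your 0.25 mV is workable for typical minis of 0.5 to 1 mV, but will hide the smallest. Rechloride the wires, check the ground, lower the bath level, and low-pass filter at about 1 kHz. Aim for input resistances above 5 megohms, since a leaky cell can still rest at -62 mV.
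- If the events are clear and the manual counts agree, the rate really is lower in your conditions. Check that muscle, segment, saline and temperature match the protocol. A control rate of 1.3 per second is plausible, so you needn't force it up to 2.
- If both groups carry a muscle Gal4 driver, it may be contributing. A driver alone can make minis smaller and less frequent, particularly with rearing near 30°C. The effect may vary between stocks, so compare yours with wild type reared alongside, and use 25°C if expression allows.

The gap between genotypes could be real, but look at the amplitude histograms first. A tagged scaffold could reduce receptor clustering and shrink minis, which would look like a lower frequency if they fall below threshold. A distribution cut off at the detection limit suggests this. If both distributions sit well above it, stain for Brp and glutamate receptors to look for fewer functional synapses, and compare against the driver alone.

Finally, record for three minutes per cell. Even at 0.8 per second, that gives you about 140 events. Your existing files can simply be reanalysed.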